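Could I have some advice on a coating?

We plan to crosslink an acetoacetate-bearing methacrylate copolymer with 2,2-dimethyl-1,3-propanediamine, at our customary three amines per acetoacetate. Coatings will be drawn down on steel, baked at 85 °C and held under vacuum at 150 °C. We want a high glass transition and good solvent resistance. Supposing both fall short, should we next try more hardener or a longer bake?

Both of your options push harder, from a starting point that already exceeds demand. Many preparations have an optimum, beyond which extra input feeds unwanted structures, and a disappointing result doesn't reveal which side you are on. Spectroscopists see this when berberine clumps silver particles to boost its own signal: a weak reading can mean too much dye, possibly because the excess redisperses them.

Your hardener likewise does the joining, so adding more could weaken the coating and lead you to blame the copolymer.

I would try less. In polyglycerol networks, surplus 1,3-diaminopropane probably loops back onto its own enamine, leaving a six-membered aminal that resists stripping and contributes no crosslink. Your diamine could close the same size of ring, though that is grounds only for suspicion. Keep the bake fixed and compare 1.0, 1.2, 1.5, 2.0 and 3 amines per acetoacetate, with a long ether diamine as a control. Measure glass transition and swelling, since nitrogen content can hide the problem. If your hardener peaks while the control levels off, work at that peak or change to the longer spacer.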